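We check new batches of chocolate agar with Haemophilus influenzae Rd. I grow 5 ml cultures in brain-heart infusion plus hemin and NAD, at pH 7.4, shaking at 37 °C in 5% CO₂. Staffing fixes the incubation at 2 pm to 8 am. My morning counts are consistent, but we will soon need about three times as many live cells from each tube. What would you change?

Most people would keep the broth near neutral and add more inoculum, or nudge the pH up to 7.7. More inoculum mostly brings stationary phase forward, and a few tenths of a unit supplies little base against the acid these cells produce. Start at pH 9.0 instead. H. influenzae grows well from there, and you can expect around four times the live count at 18 hours, probably because less acid stress builds up.

Autoclave 3.7 g of broth powder in 90 ml of water and let it cool. Titrate to 9.0 with 1 M NaOH, make up to 100 ml, and filter at 0.22 µm. Add hemin to 10 µg/ml and NAD to 2 µg/ml at the last moment, since NAD is unstable in alkali. Keep ornithine out, as strains that decarboxylate it raise the pH themselves and can die.

Support for 9.0 is limited, so run it beside 7.5 and 8.5 with matched inocula on three days. Plate at 8 am and choose by colony count, because turbidity cannot distinguish living cells from dead ones.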